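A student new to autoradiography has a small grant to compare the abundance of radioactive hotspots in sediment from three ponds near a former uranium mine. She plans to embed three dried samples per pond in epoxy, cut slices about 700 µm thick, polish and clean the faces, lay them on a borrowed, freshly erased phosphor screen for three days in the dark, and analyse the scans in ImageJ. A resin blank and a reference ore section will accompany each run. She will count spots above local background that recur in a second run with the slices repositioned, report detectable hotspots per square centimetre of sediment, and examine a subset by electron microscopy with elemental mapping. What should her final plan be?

The slice thickness determines what a spot means. Alpha particles escape from only the top few tens of micrometres, but the energetic beta particles of the uranium series can cross a millimetre or more of resin and sediment. Grains throughout the 700 µm slice can therefore register, with deeper ones appearing broader and fainter. Elemental mapping reaches only a few micrometres, so some real hotspots will probably have no visible uranium grain beneath them. This does little harm to the comparison, because equally thick slices sample similar depths and the result is expressed per area.

Three days should be adequate. A 10 µm uraninite grain holds about 5 ng of uranium and yields roughly two hundred decays in that time if its daughters are present, which is probably marginal. A 50 µm grain yields over twenty thousand and should stand out. Fine or diffuse contamination will be missed, a limit already acknowledged by reporting detectable hotspots. Spots around a millimetre wide would merge appreciably at tens per square centimetre, but nothing stated suggests such crowding, and it would be evident in the scans.

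False spots are well covered. Blemishes or contamination on the borrowed screen will not follow a repositioned slice, random noise is unlikely to recur, and the blank tests the resin. Potassium in ordinary minerals is thousands of times less active than uraninite and should merely contribute background. The ore section will expose any substantial change in response between runs.

She should go ahead as planned. With the three samples per pond serving as the replicates, large differences in hotspot abundance should be apparent, although modest ones may be lost in the patchiness of the sediment.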